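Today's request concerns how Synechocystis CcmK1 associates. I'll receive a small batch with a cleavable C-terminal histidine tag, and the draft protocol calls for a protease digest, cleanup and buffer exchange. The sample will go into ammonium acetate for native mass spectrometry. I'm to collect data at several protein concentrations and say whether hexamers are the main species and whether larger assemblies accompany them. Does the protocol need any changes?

The digest makes me pause, because it matters when CcmK1 is imaged on mica. There the cationic tag helps anchor the protein, and small amounts form dished mosaics. Without it, assembly takes magnesium and roughly eight times more material, and the sheets come out flat. For economical AFM, I'd leave it on.

This sample, though, is going from solution into a mass spectrometer. It never has to adsorb to mica, and I'm not measuring the shape of a supported layer. An anchor has no job to do. The question is the oligomeric state of the protein itself, so removing the extra residues is right.

I'll digest, separate the product from protease, free tag and uncut protein, and confirm cleavage from the subunit mass. After exchange into ammonium acetate, I'll record the concentration series under gentle source conditions. Dividing each complex's mass by the cleaved subunit mass will give its subunit count, with the usual care over nonspecific clustering at high concentration. The protocol goes ahead as drafted.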